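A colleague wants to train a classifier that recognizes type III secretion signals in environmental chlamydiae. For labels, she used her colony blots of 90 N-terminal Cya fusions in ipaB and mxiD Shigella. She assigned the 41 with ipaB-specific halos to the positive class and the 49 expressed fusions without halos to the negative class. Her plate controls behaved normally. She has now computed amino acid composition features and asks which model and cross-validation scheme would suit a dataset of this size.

Retest all 49 halo-free fusions in liquid culture before fitting any model. Colony blots overlook real secretion even from well-expressed constructs, and among strong candidates the overlooked ones can make up most of the apparent negatives. A classifier trained on these labels could learn what makes a visible halo, and cross-validation against the same labels would not expose the error. How many labels will change depends on the collection and has to be measured.

Harvest both strains carrying each fusion during exponential growth. Spin down the cells, concentrate the medium about 25-fold relative to the pellet, and probe both fractions for Cya. For each construct, reprobe to confirm that cAMP receptor protein stays with the cells, excluding lysis, and that IpaD appears in the ipaB medium, demonstrating active secretion.

Do not relabel a fusion just because a band appears. Very abundant proteins can leave traces in concentrated medium, and counting those would teach the model about expression. Compute (S/c)/(S/c + P) from unsaturated supernatant (S) and pellet (P) bands, with c equal to the supernatant lane's culture equivalent divided by the pellet lane's. As no validated cutoff exists, compare with established secreted and non-secreted fusions processed in parallel.

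Move fusions with a clear share released only by ipaB into the positive class, joining the original 41. Keep as negatives the expressed fusions showing no release, or only a trace despite very high expression. Withhold as unresolved any with mxiD release, failed expression or failed controls. Store the assay with each label, and do not fill gaps with existing predictors, which miss many signals.

Then audit the negatives' start codons against orthologs, allowing that some fusions may display real signals badly. Test fusions from cytosolic proteins to estimate false positives. Choose the model once the class sizes are known, and describe its target as recognition by Shigella, since these labels do not establish host delivery.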